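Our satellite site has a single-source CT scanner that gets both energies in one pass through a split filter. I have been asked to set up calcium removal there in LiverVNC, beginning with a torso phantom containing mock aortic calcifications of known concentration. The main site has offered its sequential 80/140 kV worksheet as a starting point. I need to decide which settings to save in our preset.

I should save the preset with iodine beam-hardening correction disabled and a calcium ratio measured here, as the slope of low- against high-energy HU in the torso. Fitting a smaller phantom too will reveal our trend, which matters because little is known across machines.

The worksheet cannot predict our error. Sequential ratios may grow with diameter, and the iodine adjustment then leaves roughly a fifth of abdominal calcium unremoved and uncounted. Ours may shrink, letting that adjustment drag the effective ratio toward or below one. My calcifications could then turn fully black or fully white.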